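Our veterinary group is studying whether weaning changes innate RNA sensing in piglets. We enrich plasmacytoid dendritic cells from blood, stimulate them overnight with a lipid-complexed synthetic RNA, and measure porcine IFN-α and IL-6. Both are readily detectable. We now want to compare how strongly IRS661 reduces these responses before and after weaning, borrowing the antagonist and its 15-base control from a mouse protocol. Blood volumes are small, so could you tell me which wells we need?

Reserve cells for wells containing oligo without RNA, and choose a different control. The borrowed 15-mer can itself trigger IL-6 and IFN-α in mouse pDCs. It can also lift agonist-induced IL-6 while appearing harmless on agonist-induced IFN-α. The evidence is thin and does not cover pigs, but any such activity would exaggerate inhibition and, if it varied with age, could masquerade as a weaning effect.

First, have the bases of IRS661 shuffled into a fully phosphorothioated 20-mer of identical composition. Specify loss of the 5′ inhibitory motif, with no new CpG dinucleotides or runs of guanine. Screen two designs unless one has already been tested in pigs.

Second, begin with antagonist and scramble at 1 µM apiece. Confirm that IRS661 works in your cells. Should it need a higher concentration, match the scramble and requalify it, because the backbone alone can dampen TLR7 responses.

Third, prepare nine combinations for a pilot at each age. Vehicle, scramble and antagonist must each be tested in medium, in lipid alone and with complexed RNA. A second scramble adds three combinations. Use smaller wells if cells are scarce.

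Fourth, measure both cytokines in every supernatant. This costs no extra blood, and relying on stimulated IFN-α could let an active control through.

Fifth, approve the scramble only if, at both ages, it induces nothing without RNA and reproduces the vehicle response with RNA. Across piglets, the stimulated scramble-to-vehicle ratio should be about one, with uncertainty much smaller than the age difference you care about. Swap out a scramble that activates cells, and titrate down one that suppresses them, keeping the doses matched.

Sixth, calculate each sample's inhibition as 1 − [(antagonist − baseline) / (stimulated vehicle − baseline)], where baseline is unstimulated vehicle. Repeat with stimulated scramble replacing stimulated vehicle. Compare ages once these agree, since a mismatch means the control is contributing to the result.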